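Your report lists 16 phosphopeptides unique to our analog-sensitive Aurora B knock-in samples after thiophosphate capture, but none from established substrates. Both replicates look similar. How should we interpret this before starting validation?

Treat the 16 as plausible candidates. Capture samples only a fraction of substrates, so missing the established ones doesn't mean it failed. Histone H3 S10, for example, falls on a tiny tryptic peptide, and Aurora B's basic motif makes that a common problem. Cysteine-containing peptides are also lost, and already phosphorylated sites label poorly. However, a short list without known substrates can also mean weak labeling, even if the knock-in responds to inhibitor, and background can reproduce well too.

Before choosing targets, check the following:

- Look for arginine at −2, often with other basic residues nearby, and no proline at +1. Use the protein sequence, since trypsin cuts within the motif. Mostly acidic or proline-directed sites suggest background kinases.
- Confirm that the cells were mitotic, because asynchronous cultures contain little active Aurora B.
- Inspect the raw control chromatograms, since "unique" can simply mean not selected for sequencing in the control.
- Favor chromatin, kinetochore, spindle and midbody proteins, as lysis lets the kinase reach proteins it normally wouldn't.

If the list holds up, test the best three to five by targeted MS after 15 to 30 minutes of analog inhibitor in mitotic knock-in and parental cells. Include MG132 to prevent mitotic exit and blot H3 phospho-S10 to confirm inhibition, then follow with kinase assays on wild-type and alanine substrates.

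If few fit, repeat the capture from nocodazole-arrested cells, first confirming AS-dependent labeling by blot. If that stays weak, the kinase may be too scarce, so try expressing extra tagged AS Aurora B in the knock-in. Check that it pulls down INCENP and actually increases specific labeling. Validate new hits in the original line, since overexpression can label nonphysiological targets.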